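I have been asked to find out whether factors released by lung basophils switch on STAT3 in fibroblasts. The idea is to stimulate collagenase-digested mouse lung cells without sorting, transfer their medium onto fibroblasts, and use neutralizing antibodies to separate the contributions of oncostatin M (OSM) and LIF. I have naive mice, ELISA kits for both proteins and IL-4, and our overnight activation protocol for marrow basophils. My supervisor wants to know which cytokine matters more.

Neutralization can only tell me about cytokines that reach the medium, so I need to settle how I make it. Our marrow protocol uses Ba13 against CD200R3. In lung digests, 1 µg/mL of that antibody may yield no extra IL-4, OSM or LIF, although the basophils carry the receptor's transcript. I could wrongly conclude that they have no effect on fibroblasts.

I will crosslink FcεRIα instead, giving 1 µg/mL MAR-1 to a million cells per well. They need no priming. I will also take the medium at 3 hours. OSM would still be raised at 24 hours, but LIF would not, so a late harvest would tilt my answer toward OSM and add background.

Other labs have had mixed results, so my first batch will compare both antibodies with their isotypes at both times. I will transfer medium only after ELISA confirms induction.

The fibroblast controls will be medium from isotype wells and cell-free medium containing MAR-1. Since neutrophils also express OSM transcripts, I will need a basophil-depleted digest before crediting basophils with any effect.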